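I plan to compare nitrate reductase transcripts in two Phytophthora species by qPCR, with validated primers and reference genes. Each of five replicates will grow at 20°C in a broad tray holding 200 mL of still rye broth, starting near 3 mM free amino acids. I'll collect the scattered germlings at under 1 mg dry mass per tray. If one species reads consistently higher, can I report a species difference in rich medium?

Best answer: Comparisons like this can mislead when cells silently lack something, much as mouse B cells without serum hormones switch poorly to IgE antibodies despite normal IgG1. Phytophthora mats can exhaust their amino acids, raise nitrate reductase and carry on growing, which is why they're staged by spent broth.

That takes enough biomass to drain the pool. Your amino acids hold at least 8 mg of nitrogen, while your germlings will contain about 0.1 mg at most, spread across the tray. They can barely dent it. Collect as planned, and report a consistent result as a species difference between germlings in that medium.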